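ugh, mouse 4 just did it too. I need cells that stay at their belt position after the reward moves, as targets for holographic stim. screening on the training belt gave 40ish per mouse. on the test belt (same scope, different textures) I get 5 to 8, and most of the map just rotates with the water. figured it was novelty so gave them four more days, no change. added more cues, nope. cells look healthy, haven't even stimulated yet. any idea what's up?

My bet is that it's because the test belt came second. CA1 can anchor mostly to reward in a second environment with the same task, even after days of training. This varies between labs, so check by training your next mouse on the test belt from the start. If you get 40ish, keep each new mouse on one belt throughout.

Meanwhile, run a reward move on the training belt again in one mouse.

- If you still get about 40, stimulate there if the design allows. Otherwise try five to seven days of random rewards on the test belt, especially if only the training belt started with scattered rewards, then rescreen. Failing that, copy the training belt's materials and seam, which may be more recognisable. Neither is a sure fix.
- If that count has collapsed too, the second belt or repeated moves may have taught them to follow the water. Try random rewards and minimise screening moves in later mice.

Pick targets on the belt you'll stimulate on, because cells remap between belts.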